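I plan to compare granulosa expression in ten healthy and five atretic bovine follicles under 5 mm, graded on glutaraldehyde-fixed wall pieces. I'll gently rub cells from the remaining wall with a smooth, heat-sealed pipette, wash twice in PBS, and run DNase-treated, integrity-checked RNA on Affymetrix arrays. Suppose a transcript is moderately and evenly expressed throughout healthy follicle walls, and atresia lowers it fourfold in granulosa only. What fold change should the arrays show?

I need to know whether the harvest is equally pure in both groups. Gentle rubbing is a method suited to healthy follicles, where a thick, avascular granulosa layer sits on a basal lamina with the theca anchored in connective tissue behind it. It relies on granulosa coming away easily, on that boundary holding, and on the cells yielding usable RNA. Do small atretic follicles still meet those conditions?

My first concern is theca. Atretic follicles have fewer granulosa cells, so the same carryover would make up more of the sample, and theca still expresses this transcript at the full level. If it supplied 5% of the atretic RNA, the signal would be 0.95 × 0.25 + 0.05, or about 0.29 of healthy, a 3.5-fold drop. Shrinking the change to twofold would take a third of the RNA coming from theca. That seems unlikely. Atresia loosens the granulosa, while the basal lamina generally persists until late regression, even if folded or locally breached. A smooth pipette used gently should leave the collagen-bound theca behind. The fixed pieces will show the state of the wall, and thecal or vascular markers on the arrays, such as CYP17A1 and VWF, would flag substantial carryover.

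My second concern is that dying cells yield degraded RNA, which could distort the signal. However, the washes remove much of the debris, and the integrity check should exclude badly degraded samples. The measurement will mainly represent the surviving granulosa. A moderately expressed transcript should also stay within the array's useful range after a fourfold fall, although background and processing usually compress ratios somewhat.

I therefore expect the arrays to show roughly fourfold lower expression in atretic granulosa, a log2 change near −2. A measured drop of roughly three- to fourfold would be unsurprising, and the collection method can stand as planned.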